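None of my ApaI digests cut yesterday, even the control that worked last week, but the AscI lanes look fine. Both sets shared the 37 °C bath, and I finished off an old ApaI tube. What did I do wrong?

My best bet is the old ApaI tube, with the bath a close second. The good AscI lanes suggest your plugs are fine.

1. The enzyme may have lost activity. Use a fresh tube and keep it in a cold block.
2. The bath may have been too warm. ApaI is short-lived at 37 °C, and many suppliers specify 25 or 30 °C. If last week's digest was cooler, suspect this first.
3. The buffer may have been wrong. ApaI is salt-sensitive, so use its supplied buffer.

Digest control slices with fresh enzyme at the recommended temperature and at 37 °C. If both cut, blame the old tube or yesterday's mix, and if only the cooler one cuts, blame the bath. Any leftover undigested slices can be rinsed and redigested.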